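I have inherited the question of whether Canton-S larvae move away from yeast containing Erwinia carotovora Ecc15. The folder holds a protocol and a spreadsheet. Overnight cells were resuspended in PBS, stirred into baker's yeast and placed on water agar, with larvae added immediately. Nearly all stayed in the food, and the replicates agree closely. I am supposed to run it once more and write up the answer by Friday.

Another identical run would tell me little, since replicates can agree perfectly when every plate lacks the cue. My concern is the water agar. These cells are in stationary phase and apparently need fresh nutrients before they become aversive. The yeast looks like nourishment enough, but it does not substitute for a nutrient plate.

I will therefore split one mixture between LB agar and the old water agar. It will contain 100 µL of OD600 200 suspension in 0.5 g of yeast. Each 100 µL patch will sit for 30 minutes at room temperature before receiving at least 40 rinsed second instars. I will keep them dark and count those off the food repeatedly for 2.5 hours, with triplicate plates on three separate days. Clean yeast, heat-killed Ecc15 and harmless E. coli go on LB too, with bacterial densities matched, and all should retain their larvae.

If larvae leave only live Ecc15 on LB, the spreadsheet reflects the arena, and I cannot report that they are indifferent.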